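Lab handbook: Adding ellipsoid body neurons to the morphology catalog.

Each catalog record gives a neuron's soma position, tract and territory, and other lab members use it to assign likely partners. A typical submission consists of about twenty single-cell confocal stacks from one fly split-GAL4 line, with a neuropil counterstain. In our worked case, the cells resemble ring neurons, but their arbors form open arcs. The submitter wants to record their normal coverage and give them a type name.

Averaging these arcs could turn a stunted ring neuron into a new type with too few partners. The driver may alter growth, which neither brightness nor repetition excludes.

1. Divide arc length by ring circumference and map the ends against the counterstain. Variable ends that ignore landmarks raise suspicion, although fixed ends do not prove normality.
2. Compare known types in this line, including those in multicell brains, with the same types in other lines. Shortening across several types implicates this line.
3. Obtain the target from a driver preferably sharing neither hemidriver, with reporter and protocol unchanged, or from electron microscopy of another genotype. This matters most, because all your stacks share one confound. Match by soma, tract and other arbors, since coverage is in dispute.
4. Record the extent that the independent source supports, since partial arbors can be real. Without one, mark coverage as line-specific and possibly underestimated, and model both arc and ring.
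5. List line counts beside cell counts, and keep the type putative, because shortness alone cannot define it.

Evidence for such truncation is qualitative and its cause is untested, so check each case.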